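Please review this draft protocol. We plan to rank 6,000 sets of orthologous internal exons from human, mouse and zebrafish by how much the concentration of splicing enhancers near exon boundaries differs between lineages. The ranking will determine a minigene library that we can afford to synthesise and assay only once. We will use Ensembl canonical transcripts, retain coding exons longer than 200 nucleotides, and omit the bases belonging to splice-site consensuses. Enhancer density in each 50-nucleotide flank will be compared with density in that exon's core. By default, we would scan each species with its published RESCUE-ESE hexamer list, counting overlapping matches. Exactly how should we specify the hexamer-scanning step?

Your ranking needs a difference in score to reflect a difference in exon sequence, so each processing step should treat the three orthologues alike. Removing splice-site bases prevents those consensuses from contributing matches, and creates no artificial hexamers provided you trim rather than join sequence. Exons longer than 200 nucleotides leave a core of roughly 100 or more. Counting overlaps gives extra weight to purine-rich runs, but does so consistently. Protein coding also constrains hexamer content, although much of that constraint is shared between orthologues.

The species-specific lists are a different matter. RESCUE-ESE selects hexamers statistically, by enrichment in exons over introns and in exons with weak over strong splice sites. Each list therefore reflects its genome's composition, splice-site properties and the data available, as well as enhancer biology. The lists differ in size and membership, so switching lists changes the measuring instrument along with the species.

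Comparing flank with core might seem to cancel this, but it would only remove a uniform effect. Imagine an exon identical in all three species, with a flank containing several overlapping hexamers found only on the zebrafish list. It would score as a lineage difference without a single substitution. With only 45 hexamer positions per flank, a few such matches can move an exon far up the ranking, and selecting the extremes of 6,000 would enrich for these cases. Some list differences may reflect real changes in splicing-factor preference, but this scan cannot separate those from differences in how the lists were derived.

The default therefore carries a serious risk of filling your only library with scoring artefacts. Specify one fixed list for all three species, using the human RESCUE-ESE set, which has direct experimental support. Scan the sense strand in one-nucleotide steps, count overlapping matches lying wholly within each region, and divide by the number of eligible positions. Rank on between-species differences in flank-minus-core density, interpreting them as changes in the placement of that common motif set.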